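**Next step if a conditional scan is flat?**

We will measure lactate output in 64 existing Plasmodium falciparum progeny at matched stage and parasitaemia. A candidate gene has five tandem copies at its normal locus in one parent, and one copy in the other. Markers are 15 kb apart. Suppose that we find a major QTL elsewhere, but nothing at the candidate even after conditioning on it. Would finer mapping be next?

**Best answer**

Both scans ask whose chromosome segment each clone received, whereas your hypothesis concerns how many repeats it holds. These can come apart in a single cross, because arrays change size without changing their flanks.

Any clones that have fallen from five copies to one or two would pull their group towards the other parent's, concealing an effect on lactate. Finer mapping would reproduce the same grouping.

Spend the effort on quantitative PCR of all 64, ideally from the cultures assayed. That will show whether this particular array has changed. Model lactate using measured copies, major-QTL genotype and their interaction, and inspect the slope in each background. If one background has few high-copy clones and a wide confidence interval, report the dosage effect there as unresolved.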